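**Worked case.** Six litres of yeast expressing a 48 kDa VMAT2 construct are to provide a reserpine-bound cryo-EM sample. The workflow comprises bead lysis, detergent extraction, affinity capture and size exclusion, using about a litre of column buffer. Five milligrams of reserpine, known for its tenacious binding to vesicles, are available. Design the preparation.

A limited supply means that some steps will lack ligand. Whenever that is so, timing matters, because persistence in native membranes may not predict binding in lysate or survival through washing.

Spent entirely on extraction, this reserpine could yield an unoccupied transporter. The explanation is unknown, and the outcome is not consistent between laboratories, so occupancy must be verified.

Reserve drug for the purified protein, which can bind it with no proton gradient. Incubate at 100 µM, in molar excess, for two hours on ice. Binding can then survive one drug-free sizing run and concentration.

Use spare drug to test early dosing. Any larger peak needs identification by mass spectrometry, since it may contain a host complex and is no proof of binding or self-association. A homogeneous complex may be worth keeping for alignment. Freeze it with and without the late dose, and compare the pockets.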